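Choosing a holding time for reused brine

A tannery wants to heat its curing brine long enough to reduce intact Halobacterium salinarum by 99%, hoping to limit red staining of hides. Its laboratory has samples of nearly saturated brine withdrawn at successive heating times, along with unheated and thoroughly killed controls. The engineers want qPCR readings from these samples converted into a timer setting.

Propidium monoazide (PMA) silences damaged cells' DNA incompletely. If fraction f is intact and fraction b of dead-cell targets escapes, the dyed-to-undyed signal is R = f + b(1 − f). In brine, b can reach several percent, so R never falls to 1%.

Therefore, shrink b first. Transfer cells into 2 M NaCl with 25 mM KCl and protective 15% sucrose. Disaggregate their S-layer with 5 mM EDTA, incubate with 50 µM PMA, photoactivate, and amplify about 580 bp. Reaching b below 0.001 takes both EDTA and the long amplicon. Verify this on killed controls, check that survivors tolerate the preparation, and choose a time when f = (R − b)/(1 − b) is reliably below 0.01.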